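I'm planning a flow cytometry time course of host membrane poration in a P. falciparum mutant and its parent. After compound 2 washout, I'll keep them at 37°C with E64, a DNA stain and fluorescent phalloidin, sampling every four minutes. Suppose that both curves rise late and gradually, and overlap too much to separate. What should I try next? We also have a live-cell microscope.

Best answer: Before adding replicates, notice that your readout needs a compound acting on the pathway in every tube. When that is so, even the control reports altered biology, and repetition just measures it more precisely. Neuroscientists meet this with sensitive calcium indicators, which at high expression make mouse dentate neurons more excitable, so the recorded activity is partly the sensor's doing.

I'd suspect E64. It keeps porated cells whole for your cytometer, but it can also postpone vacuole rupture and poration to around twice their normal time, spread them out, and obscure a difference between lines. You might discard a real phenotype. The reason is unknown and results differ among labs, so your curves alone wouldn't prove it.

Check on the microscope, since untreated cells burst too soon after poration to accumulate for flow. Hold both lines in 1 µM compound 2 for the same 4–6 hours, wash without E64, and start filming within 4.5 minutes. Let a 30-minute pilot determine the window, and retain cells that have already burst as early events. Film a separate E64 arm too. If the drug is responsible, vacuole rupture should come earlier and more tightly grouped without it, and any hidden gap should open. Take your kinetics from the E64-free films.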